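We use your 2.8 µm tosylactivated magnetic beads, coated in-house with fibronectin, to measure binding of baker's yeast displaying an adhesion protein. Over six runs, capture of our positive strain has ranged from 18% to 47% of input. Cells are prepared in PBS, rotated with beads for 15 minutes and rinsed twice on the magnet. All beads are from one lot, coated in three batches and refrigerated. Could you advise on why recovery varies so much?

The likeliest cause is variation in the yeast, either in display level or clumping, followed by coating and handling differences.

- Standardize culture density and induction time, and check display by antibody staining. Disperse counting samples separately, since clumps distort both input and recovery.
- Fibronectin activity can vary with batch and age. Fix the coupling conditions, avoid Tris or glycine during coupling, and don't vortex or repeatedly thaw the fibronectin.
- Beads settle quickly, so resuspend before every aliquot. Keep the bead-to-cell ratio and rinsing constant, allowing two minutes on the magnet.
- Keep spins and mixing identical when transferring cells to PBS. Even pelleting and gentle resuspension can activate a force-sensitive adhesin such as Als5p. Yours may not respond, so check by assaying spun and never-spun cells in the same buffered growth medium.

To distinguish the other causes, test one culture against all three batches in triplicate, including BSA-coated control beads. Differences between batches implicate coating, scattered replicates suggest handling, and close agreement points to the cultures or their preparation. If coating is responsible, prepare one larger batch.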